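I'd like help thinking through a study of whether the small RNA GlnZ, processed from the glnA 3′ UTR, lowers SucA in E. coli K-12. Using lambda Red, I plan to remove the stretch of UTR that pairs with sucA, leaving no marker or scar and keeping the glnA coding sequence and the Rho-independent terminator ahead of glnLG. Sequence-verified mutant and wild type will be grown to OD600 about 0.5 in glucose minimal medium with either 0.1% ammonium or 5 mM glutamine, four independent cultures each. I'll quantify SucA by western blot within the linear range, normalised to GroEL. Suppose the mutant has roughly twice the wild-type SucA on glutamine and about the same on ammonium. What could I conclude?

The obvious reading is that GlnZ lowers SucA during nitrogen limitation. Glutamine as the sole nitrogen source induces glnA through NtrC, and hence GlnZ, whereas ample ammonium keeps both low. Removing the pairing region should therefore matter mainly on glutamine, as in your result.

That reading could fail if the deletion changed glutamine synthetase or NtrB/NtrC levels enough to double SucA indirectly. However, your scarless edit preserves the promoters, the glnA coding sequence and the terminator governing readthrough into glnLG, removing the main routes to such a disturbance. A modest change in glnA mRNA stability is possible, but feedback on transcription and enzyme adenylylation would buffer it, and these cells are being supplied with the enzyme's product. A substantial indirect effect is much less likely than loss of repression after deleting the very sequence that pairs with sucA.

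The straightforward interpretation holds. You could conclude that the GlnZ pairing region is needed to keep SucA roughly twofold lower on glutamine, with little effect on ammonium, supporting nitrogen-dependent repression by GlnZ.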